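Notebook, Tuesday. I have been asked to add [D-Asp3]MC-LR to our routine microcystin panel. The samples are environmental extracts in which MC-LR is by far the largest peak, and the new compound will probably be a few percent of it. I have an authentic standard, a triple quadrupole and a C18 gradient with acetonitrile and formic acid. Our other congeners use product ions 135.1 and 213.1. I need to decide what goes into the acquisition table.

I should quantify on 981.5 → 539.3 and qualify on 375.2, because that pair locates the missing methyl. Copying our usual ions is tempting, but MC-LR can come with isomers that lack a methyl on the Adda backbone instead. They can elute with my analyte and give 135.1 and 213.1, so I could overreport with every check passing.

Would a trace matter? At equal response, the error is interferent divided by analyte, so an amount that is tiny beside MC-LR could be substantial here. Their usual abundance is uncertain, and their assignments lack authentic standards, so I need to look for myself.

I will add 599.4 for confirmation and watch the counterparts shifted by 14 Da, which are 553.3, 361.2 and 585.3. I also need separation from [Dha7]MC-LR, which gives 539.3 and runs near MC-LR.

Spiked blanks will not expose this, so I will calculate real extracts separately on 539.3, 375.2 and 135.1. The first two should agree, while a higher third suggests hidden isomers. The selective ions are weaker, so I will set quantitation limits on them and lengthen dwell times if necessary.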